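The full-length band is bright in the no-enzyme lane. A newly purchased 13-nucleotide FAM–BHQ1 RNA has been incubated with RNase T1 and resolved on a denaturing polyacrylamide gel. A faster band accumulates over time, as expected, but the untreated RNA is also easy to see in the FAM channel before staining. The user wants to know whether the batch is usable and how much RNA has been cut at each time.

This appearance does not by itself indicate a bad batch. Denaturing electrophoresis can remove most of BHQ1's quenching, probably by altering it chemically, and intact probe may then give over half the signal of equimolar product. Support for that figure is limited, so check your own system as follows.

1. Test the batch in solution by comparing untreated and fully digested aliquots. A large increase on digestion shows that the quencher works.
2. Assign gel bands by mobility, using no-enzyme and inactive-enzyme lanes as markers.
3. Run equal amounts of untreated and fully digested probe on the gel. After subtracting background, calculate f as the product intensity divided by the intact intensity.
4. Convert each time point with fraction cleaved = P/(P + f × S), where P is the faster band and S is the full-length band.

Do not take f from step 1 or from FRET theory, because either can make cleavage look far too low. If P + f × S falls as digestion proceeds in equally loaded lanes, f is too large or material is being lost. If it rises, f is too small.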